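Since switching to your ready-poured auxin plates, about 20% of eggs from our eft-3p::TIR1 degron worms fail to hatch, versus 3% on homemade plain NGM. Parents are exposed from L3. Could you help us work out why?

The likeliest explanation is that the auxin is depleting your target, although a plate problem is possible and plain NGM can't distinguish the two. The eft-3 promoter drives TIR1 in the parent's sheath and spermatheca and in embryonic somatic cells, so exposure from L3 can affect hatching even with a nominally somatic driver. With long exposures it can also deplete germline protein, which could reduce the egg's maternal supply. This doesn't always happen, so if your target is present there, compare its germline signal with that in tagged worms lacking TIR1.

The quickest test is to put your degron strain, the TIR1-only parent and N2 on both plate types from L3, using the same bacteria and temperature. Let day 1 adults lay for three hours, remove them, and score at least 100 eggs per condition 24 hours later. Count unfertilized oocytes separately, since they suggest a sperm or spermathecal defect.

If only the degron strain suffers, depletion is the cause. Try starting exposure in young adults or reducing auxin to 0.1 mM, checking that knockdown still suffices, or use a tissue-specific TIR1. If TIR1-only worms suffer but N2 doesn't, suspect the transgene or strain background.

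If N2 also suffers, suspect the auxin dose, solvent or plate batch. Compare with homemade plates containing matched auxin and solvent alone, and keep all plates dark at 4°C, discarding any that have dried or yellowed. If homemade auxin plates give normal hatching, use those for now and send us the lot number, storage history and counts so we can investigate.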